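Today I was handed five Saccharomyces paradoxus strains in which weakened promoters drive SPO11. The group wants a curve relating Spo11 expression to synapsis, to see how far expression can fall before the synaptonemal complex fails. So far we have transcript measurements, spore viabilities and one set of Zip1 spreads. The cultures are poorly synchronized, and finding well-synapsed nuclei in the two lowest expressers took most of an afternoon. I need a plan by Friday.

My first impulse is to delete NDT80 and let nuclei pile up. But what would scarce Spo11 do during the wait? It would probably go on making breaks. In S. cerevisiae, long arrest can lift some severe hypomorphs from occasional short stretches to synapsis in most nuclei, while leaving others nearly unchanged. My threshold could move, and points on the curve could swap places. Equal waiting would not fix that, and a normal-promoter control would look reassuring because it has little to gain.

So I will use isogenic diploids, homozygous for each promoter, with NDT80 intact and no other prophase block. They will share one incubator, since weak Spo11 function is often sensitive to cold.

I cannot assume published timings suit this species. Each strain gets a pilot time course, and I will harvest at its maximum of Red1-positive nuclei and synapsis.

After confirming that our antibodies work here, I will costain Red1 and Zip1. Red1 marks prophase and is gone by the first division, so it does the stage matching I wanted. I will pick at least 100 nuclei per sample in that channel, however many slides it takes.

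A lone Zip1 line could be a polycomplex, so zero or one counts as none. Two or more count as partial, and lines everywhere count as full. Against expression I will plot (partial + full) / Red1-positive nuclei and full / (partial + full).

Then I need to see the same order in earlier and later samples, and rough agreement with unarrested crossing over at the same temperature. I will measure that physically, because demanding four live spores could about double the weakest strains' values.

I am borrowing this concern from long, cold arrest in one slow S. cerevisiae background. A separate arrested series beside my NDT80 strains would show whether extra time rescues these too.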